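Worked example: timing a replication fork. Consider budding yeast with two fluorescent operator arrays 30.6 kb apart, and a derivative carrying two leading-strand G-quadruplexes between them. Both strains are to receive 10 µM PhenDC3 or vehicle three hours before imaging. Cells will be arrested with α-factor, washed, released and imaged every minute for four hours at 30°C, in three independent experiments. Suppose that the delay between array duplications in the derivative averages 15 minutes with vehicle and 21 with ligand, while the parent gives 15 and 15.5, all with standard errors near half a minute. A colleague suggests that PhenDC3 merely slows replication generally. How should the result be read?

With vehicle, both strains copy the 30.6 kb interval in 15 minutes, or about 2.0 kb per minute. The inserted quadruplexes therefore cause no detectable delay on their own.

If PhenDC3 slowed forks generally, through toxicity or binding other DNA, it would also slow the parent, which has the same arrays and receives the same treatment. Explaining the derivative's result this way requires a 40% increase in transit time, which would take the parent to about 21 minutes too. The parent reaches only 15.5.

Treating the errors as independent, the ligand adds 0.5 ± 0.7 minutes in the parent and 6.0 ± 0.7 minutes in the derivative. The difference between these effects is 5.5 ± 1.0 minutes, more than five standard errors from zero. Any general slowing is much too small to account for it. A later entry into S phase would not explain it either, since the measurement is the interval between two duplications within the same cell.

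The derivative's average rate falls to about 1.5 kb per minute with ligand, although the extra time is most likely spent at the insert, with normal movement on either side.

The result should be read as an insert-dependent delay: PhenDC3 adds about 5.5 minutes to replication of the interval carrying the quadruplexes, as expected if it stabilises them and they impede the fork.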